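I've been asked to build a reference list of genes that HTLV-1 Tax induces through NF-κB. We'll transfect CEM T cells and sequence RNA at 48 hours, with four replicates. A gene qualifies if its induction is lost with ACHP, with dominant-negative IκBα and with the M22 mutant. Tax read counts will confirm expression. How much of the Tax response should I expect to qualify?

Requiring three hits sounds strict, but each filter takes the same thing for granted. Filters with an identical hole let identical mistakes through. Mouse geneticists meet this when blots and sequencing both certify a clean gene replacement, although neither can distinguish a retained normal copy from the one on the other chromosome.

What could slip through all of mine? A gene that falls because there is less Tax. As it happens, Tax protein's stability in T cells can depend on NF-κB activity. So I might see much of the response qualify, with true targets mixed among genes driven by other pathways. I can't predict the proportion, only that the list could be too long if Tax falls.

The drug, the IκBα construct and M22 can each lower Tax protein while its read counts look fine, so their overlap can't establish the route. Other labs' results are mixed, which means finding out in our cells. I'll split every harvest between RNA and a quantitative Tax blot. If Tax drops, I'll also sequence uninhibited cells given decreasing wild-type plasmid, topped up with empty vector. A gene will make the list only if its induction falls well below that expected at the same Tax level.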